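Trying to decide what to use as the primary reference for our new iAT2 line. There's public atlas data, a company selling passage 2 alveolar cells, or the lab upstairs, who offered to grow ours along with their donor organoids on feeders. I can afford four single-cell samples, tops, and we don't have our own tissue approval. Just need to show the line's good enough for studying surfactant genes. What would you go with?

I'd take the donor organoids from upstairs, but keep your established iAT2s feeder-free. The MRC5 fibroblasts that support primary cells can lower SFTPC in iAT2s within a week and push some into a KRT17 positive transitional state, so a good line could look poor. This may not hold for every line or feeder, and a week with and without theirs, read by SFTPC and KRT17 qPCR, will tell you.

Cultured donor AT2s give the fairest comparison, because culture itself changes surfactant expression. The public atlas is a free second reference that shows how far both sit from fresh adult cells. Check first that the upstairs lab's approval and donor consent cover your sequencing and data sharing, and whether your institution needs anything from you.

I'd spend the four samples on two independent differentiations of your line and two different donors, all in the same medium. Use unpassaged donor organoids if possible, and stagger plating to harvest together at similar confluence, roughly 21 days for theirs and 7 for yours. Report that feeders and culture time differ between groups. Aim for roughly 3,000 to 5,000 epithelial cells each, and enrich the cocultures for EPCAM so that you aren't paying to sequence fibroblasts. Ask your core about multiplexing too, since unrelated lines can share a lane and be separated by genotype.

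Before sequencing, run qPCR for SFTPC, SFTPB and ABCA3, and check the donor cultures for KRT5, since primary AT2s can drift toward basal cells on human fibroblasts. Decide now what counts as good enough. I'd want most cells to retain NKX2-1, with robust SFTPB, SFTPC, ABCA3, LAMP3 and NAPSA, and little gut or liver expression. Expect lower SFTPA1, SFTPA2 and often SFTPC than in adult cells, and don't require overlap on a UMAP. If you'll study processing or secretion, add a western blot for mature SP-B and SP-C, and ideally electron microscopy for lamellar bodies.

If upstairs falls through, the atlas plus those protein checks is a defensible alternative, and a little purchased adult lung RNA makes a useful qPCR control. I'd skip the passage 2 cells unless the company can show AT2 markers for that lot, because AT2s expanded on plastic rapidly lose the surfactant expression you want to measure.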